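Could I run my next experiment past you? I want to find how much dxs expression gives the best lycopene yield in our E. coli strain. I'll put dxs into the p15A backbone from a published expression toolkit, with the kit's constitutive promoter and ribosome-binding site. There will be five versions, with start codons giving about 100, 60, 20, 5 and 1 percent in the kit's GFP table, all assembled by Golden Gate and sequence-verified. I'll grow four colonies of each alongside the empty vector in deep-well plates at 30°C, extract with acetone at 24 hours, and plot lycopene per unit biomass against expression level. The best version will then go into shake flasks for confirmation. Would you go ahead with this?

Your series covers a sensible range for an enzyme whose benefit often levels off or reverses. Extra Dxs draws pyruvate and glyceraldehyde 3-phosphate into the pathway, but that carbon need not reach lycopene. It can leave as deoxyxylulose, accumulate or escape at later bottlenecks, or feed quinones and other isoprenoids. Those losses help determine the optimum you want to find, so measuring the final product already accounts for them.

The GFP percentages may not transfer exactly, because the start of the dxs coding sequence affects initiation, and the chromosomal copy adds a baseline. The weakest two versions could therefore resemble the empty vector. More seriously, would anything in the experiment tell you if the ladder were out of order? Lycopene may rise or fall with Dxs, so almost any curve would look believable. Principles alone do not say how large the distortion is. Limited experimental evidence indicates that, when start codons are moved between genes, their strengths can shift severalfold and change rank, even behind an identical promoter and ribosome-binding site. A codon that looks silent on a reporter can work well elsewhere, so your five could miss the useful range.

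I would change the build by ordering one primer with NNN at the dxs start and screening the resulting colonies for lycopene. About a hundred gives a 99 percent chance of including a useful one if three of the 64 codons would do and the pool is even. Measure yield and biomass against the empty vector and ATG version, then sequence and rebuild the leaders for flasks. Measure their Dxs protein before stating which expression level is best.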